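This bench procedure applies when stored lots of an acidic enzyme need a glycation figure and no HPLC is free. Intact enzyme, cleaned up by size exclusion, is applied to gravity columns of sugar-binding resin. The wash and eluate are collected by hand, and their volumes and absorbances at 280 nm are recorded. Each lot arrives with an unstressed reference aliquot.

1. Equilibrate the boronate resin in 100 mM ammonium acetate, pH 8.6. The traditional 250 mM and added magnesium can trap unglycated enzyme, exaggerating glycation.
2. Decrease salt until reference binding stops falling, backing off if duplicates diverge, because too little compromises repeatability.
3. Add 400 mM sorbitol for elution, since weaker eluents can leave enzyme behind.
4. Multiply each blank-corrected absorbance by its volume, then divide eluate by eluate plus wash to obtain apparent glycation.
5. Confirm by intact mass that little glycated enzyme washes through, because these amounts were established on just one HPLC column type.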